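Bolwig's nerve runs from near a fly larva's mouth hooks into its brain. In eye mosaics labelled using GMR-Gal4, it shines even though the repressor Gal80 should darken everything outside the clones, and an unwary observer records a stray axon. The reason for its escape is unknown. The case shows that a component can be off in the design and active in the organism.

Consider a worked case from bacterial genetics.

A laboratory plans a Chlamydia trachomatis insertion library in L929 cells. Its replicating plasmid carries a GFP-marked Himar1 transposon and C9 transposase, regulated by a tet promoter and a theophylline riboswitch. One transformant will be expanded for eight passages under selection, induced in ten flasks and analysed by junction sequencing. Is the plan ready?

The design assumes that nothing happens until induction. Controls on expression usually leave some background, however, and a harmful background takes its share from every generation. The two switches correspond to Gal80, and untimely transposition to the shining nerve, without implying a common mechanism. Careful scoring solves the fly problem, but no analysis restores bacteria lost through damaged plasmids or essential genes. Even with both switches, Chlamydia carrying hyperactive C9 can disappear within about four to six passages, probably from such damage. The library might never be made.

The plan needs a different enzyme, namely the most active one that can be carried until production ends. The laboratory should retain both switches and replace C9 with intermediate E137K, which withstands passage in Chlamydia while still producing insertions. It should check stability against an empty vector for at least eight passages, and induce more cells if it needs more insertions.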